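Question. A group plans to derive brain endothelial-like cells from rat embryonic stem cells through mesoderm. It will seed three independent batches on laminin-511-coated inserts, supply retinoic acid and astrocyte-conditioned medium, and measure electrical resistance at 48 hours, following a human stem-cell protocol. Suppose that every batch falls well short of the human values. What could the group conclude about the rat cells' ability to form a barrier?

Model answer. An unfamiliar system is being examined once, at a time chosen for a familiar one. A single observation cannot distinguish something that never happens from something that happens later. Leaves engineered to make a bioplastic illustrate this: harvested when fluorescent reporters are brightest, they can appear unproductive, probably because polymer accumulates much more slowly.

The group could conclude only that these cultures are leaky at 48 hours on this coating. If rat cells seal gradually, their capacity would be underestimated and a usable model abandoned.

That is only a suspicion for rat cells, but it is what happens with their counterparts from mouse embryonic stem cells. For unknown reasons, those give about 140 Ω·cm² on day 3 and 350–400 by day 7, and are best assayed around days 5–10. They also develop more than twice as much resistance on collagen IV/fibronectin as on laminin-511.

The group should therefore include inserts coated with 80 µg/mL collagen IV and 20 µg/mL fibronectin, feed daily with retinoic acid, and record resistance well beyond a week. A delayed barrier should appear as a rising curve, and the rat cells' own plateau should set the assay day.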